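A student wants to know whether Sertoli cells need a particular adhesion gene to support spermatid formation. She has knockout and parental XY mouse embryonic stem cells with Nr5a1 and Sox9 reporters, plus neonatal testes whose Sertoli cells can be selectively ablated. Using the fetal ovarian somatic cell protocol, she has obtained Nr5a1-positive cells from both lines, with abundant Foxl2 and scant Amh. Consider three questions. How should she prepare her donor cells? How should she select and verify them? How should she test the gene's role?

**Answer 1.** She should remake both sets of cells, adding 20 μM IWR1 on day 4 while retaining BMP4 and FGF9. Her present cells are ovarian-like, so both grafts could fail for reasons unrelated to the gene.

She first induces epiblast-like cells for 42 hours. She then uses supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement, on this schedule:

- On day 0, she aggregates the cells with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF.
- On day 2, she switches to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
- On day 4, she switches to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**.

Inhibiting WNT is enough to redirect the cells, whereas raising FGF9 is not. Although BMP favors ovarian development in embryos, it does not prevent Sertoli-like differentiation here, and blocking it is untested. She should not assume that 2 μM IWR1 would suffice.

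**Answer 2.** She harvests near day 8, because day 6 is too early, and sorts Nr5a1-high, Sox9-high, PDGFRα-negative cells. She also compares Nr5a1-positive cells grown with and without IWR1. Treatment should increase Amh, Dhh and Hsd17b3 and reduce Foxl2, Fst and Rspo1. AMH and PAX8 staining distinguishes Sertoli-like cells from supporting-like cells that also express Sox9. If only the knockout fails these checks, she may have a differentiation defect to investigate first.

**Answer 3.** She injects the sorted cells into neonatal seminiferous tubules, ablates the host Sertoli cells, and cultures the tissue for five to seven weeks. She scores spermatids within donor-lined tubules, comparing similarly engrafted tissues. Mature sperm should not be expected. Functional evidence for this approach rests on one cell line, so her parental cells must support spermatids before a knockout failure can be interpreted.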